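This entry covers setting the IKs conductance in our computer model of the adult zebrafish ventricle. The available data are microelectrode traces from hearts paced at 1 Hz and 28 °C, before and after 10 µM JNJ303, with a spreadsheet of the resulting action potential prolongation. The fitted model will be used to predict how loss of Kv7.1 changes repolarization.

Do not tune the conductance until removing IKs reproduces the JNJ303 response. At this concentration the drug leaves zebrafish Kv7.1/KCNE1 almost unblocked, so the fit would probably assign another target's effect to IKs and distort every later prediction. Qualify the data first, giving most attention to steps 2 and 4.

1. Tabulate action potential duration (APD) at 25, 50, 80 and 90% repolarization. Average about ten beats before dosing and 10, 20 and 30 minutes afterward. Compare with time-matched controls so that drift is not fitted as conductance.

2. Subtract APD25 from APD80 within each heart. Losing IKs should stretch this late interval, which approximates phase 3. If both durations rise by about the same number of milliseconds, the delay arose early and points to another target. That is the usual JNJ303 pattern.

3. Divide APD25 by APD80. A falling ratio supports block of IKs or IKr, but cannot tell you which.

4. Repeat the drug application after 30 minutes in 10 µM E4031, keeping this IKr blocker in the bath and confirming a steady baseline first. The ventricle now relies more on IKs, so a real IKs effect should increase. The response to JNJ303 does not detectably do so.

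5. Measure inhibition in voltage-clamped oocytes expressing zebrafish Kv7.1, both alone and with zebrafish KCNE1. Native channels may largely lack KCNE1, and the model needs the actual fraction blocked. Activators need the same check because they also vary between species.

6. Fit only responses for which shape, IKr block and oocyte results agree. Chromanol 293B at 100 µM is a better candidate, even though it prolongs APD less. Simulate it as G(drug) = G(baseline) × (1 − fraction blocked), where G is the IKs conductance.

7. Report a range of conductances, because the evidence is thin and small late effects can escape detection. Revalidate before modeling embryos or adrenergic stimulation. If only JNJ303 APD80 values exist, record the conductance as undetermined.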